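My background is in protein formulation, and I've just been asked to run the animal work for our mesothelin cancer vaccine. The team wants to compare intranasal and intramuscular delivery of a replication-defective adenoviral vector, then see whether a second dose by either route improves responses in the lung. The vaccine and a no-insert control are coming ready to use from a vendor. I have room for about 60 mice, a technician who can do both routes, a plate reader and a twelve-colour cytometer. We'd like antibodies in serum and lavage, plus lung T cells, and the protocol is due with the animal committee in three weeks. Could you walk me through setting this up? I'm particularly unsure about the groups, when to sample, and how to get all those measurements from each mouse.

I'd use six vaccine groups of eight: intranasal alone, intramuscular alone, and all four prime and boost combinations. Add two groups of five receiving empty vector twice, one per route, making 58 female C57BL/6 mice, unless your tumour model dictates otherwise.

Dose on days 0 and 28, typically with 10^9 particles, giving 50 µL intramuscularly or 30 µL intranasally under isoflurane so it reaches the lung. Give single-dose groups buffer at their other visit. Empty Ad5 given first usually weakens antibody and CD8 responses to the vaccine, exaggerating the benefit of two doses. This varies between labs, so check against buffer-first mice if you ever use that sequence. Bleed before dosing and on days 14 and 27, then harvest everyone on day 42. Stagger balanced cohorts of about 15 to keep harvests manageable.

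For each mouse, inject fluorescent anti-CD45 intravenously three minutes before euthanasia to label circulating cells. Collect cardiac blood, lavage twice with 0.8 mL PBS, then remove lungs and spleen. Measure IgG and IgA in serum and lavage supernatant by ELISA. Digest lungs in collagenase and DNase, stimulate for six hours with mesothelin peptides plus brefeldin A, and stain for viability, CD3, CD4, CD8, CD44, CD69, CD103, IFN-γ and TNF. Include unstimulated wells.

Make mesothelin-specific lung CD8 counts your primary endpoint, and put anaesthesia, bleeds, intravenous labelling, humane endpoints and a few practice mice in the protocol. Start biosafety approval now, and check the insert's species before ordering peptides and coating protein, since mouse mesothelin faces tolerance and gives weaker responses.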